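Dear student,

Anyone glancing at ionic liquid droplets on a carbon-coated plate would suppose that their shapes describe carbon. At high doses, though, the liquid can peel back the thin coating, and the droplets rest on what lies beneath. Verifying the coating beforehand gives no warning of this.

Pathologists can be similarly fooled by a hole where an aerogel implant should be. It looks resorbed, but the porous slice may simply have left its slide during staining, perhaps for lack of contact. Both specimens were intact until the procedure wetted them. Now consider your proposal.

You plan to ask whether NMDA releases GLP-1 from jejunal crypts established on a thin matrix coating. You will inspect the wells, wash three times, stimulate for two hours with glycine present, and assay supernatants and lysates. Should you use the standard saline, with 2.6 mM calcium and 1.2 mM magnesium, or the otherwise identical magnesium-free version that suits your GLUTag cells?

Your only inspection comes before the layer meets its test solution. If that solution loosens it, your numbers will describe a different specimen from the one you approved. The crypts are your carbon film or implant slice, and the saline is your ionic liquid or stain. Crypts escaping during stimulation take their stored hormone out of the denominator, so cell loss could pass for secretion.

Take the standard saline. Established crypts can detach rapidly without magnesium, and neither the calcium nor GLUTag's tolerance assures their safety. The evidence is modest, and the likely explanation, that integrins need magnesium, is specific to cells.

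You will pay in channel block: if these receptors behave like typical neuronal ones, then at −60 mV roughly 7% of channels are unblocked at 1.2 mM, against 22% at 0.3 mM. A negative result therefore won't exclude receptors. Keep magnesium in the washes, and pilot stimulations at 0.6, 0.3 and 0.1 mM. Choose the lowest that matches 1.2 mM for same-field crypt counts, LDH leakage, basal release and the forskolin/IBMX response.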